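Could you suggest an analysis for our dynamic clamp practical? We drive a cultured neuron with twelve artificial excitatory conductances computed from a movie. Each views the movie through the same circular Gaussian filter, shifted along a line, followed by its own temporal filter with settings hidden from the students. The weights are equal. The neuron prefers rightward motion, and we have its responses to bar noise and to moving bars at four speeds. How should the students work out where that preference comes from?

All twelve inputs share one spatial filter, which makes the ordinary space-time map of the neuron the right tool. That map can mislead when inputs differ in receptive field size, orientation or surround, because these differences can create direction selectivity yet stay hidden in the summed response. You would then need to map the inputs individually. Yours differ only in position and time course, so the recordings you have will do.

1. Have the students average the voltage following bar onset at each position, using 20 ms bins.
2. Ask them to plot the averages with position on one axis and time on the other, and to look for a tilt.
3. Have them regress peak time and response duration against position. For a rightward preference, they should expect slow responses on the left and fast ones on the right, so that rightward motion brings the peaks together.
4. Finish by predicting the moving bar responses from the map and comparing them with the recordings at all four speeds.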